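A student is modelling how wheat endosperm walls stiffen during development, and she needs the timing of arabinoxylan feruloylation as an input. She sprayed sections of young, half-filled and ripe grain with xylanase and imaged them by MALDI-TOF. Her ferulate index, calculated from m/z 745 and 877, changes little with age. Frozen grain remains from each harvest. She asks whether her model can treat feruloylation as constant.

Arabinoxylan in young wheat grain is heavily acetylated, and xylanase releases fragments that still carry those acetyl groups.

**1. Why can her index not yet justify a constant?**

A pentose plus an acetyl is two daltons lighter than a feruloyl group. Acetylated fragments at 743 and 875 therefore have M+2 isotopes about 0.01 Da from her targets, and separating them takes resolving power near 70,000. Each isotope has roughly a tenth of its parent's intensity, while young grain's feruloylated signal can be under a hundredth of the nonferuloylated signal. Her early values may mostly measure acetylation, making a real rise look flat.

**2. How should she repeat the measurement?**

She should digest every stage with GH11 endoxylanase plus acetylxylan esterase, such as a CE6 enzyme shown to leave a feruloylated standard intact. Alkali would remove ferulate along with acetate.

After desalting the enzymes into water, she sprays them finely, starting with about 5 U/mL xylanase at 0.3 µL/mm², and incubates for three hours at 40 °C in saturated humidity. She raises the esterase dose until the youngest tissue loses its ladders of peaks spaced 42 Da apart. Adjacent sections receive only xylanase, to show which stages suffer interference. All sections then get equal amounts of xyloglucan heptasaccharide as an internal standard, because young tissue can respond much more strongly, followed by DHB matrix with equimolar dimethylaniline.

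**3. When are the values fit for the model?**

They are usable once 743 and 875 have vanished while 745 and 877 persist. If acetylated signal lingers, she subtracts its predicted M+2 contribution and regards small remainders as uncertain. She then compares feruloylated-to-nonferuloylated ratios across ages. Since the two classes ionize differently, these give her model a relative trend and cannot supply concentrations.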